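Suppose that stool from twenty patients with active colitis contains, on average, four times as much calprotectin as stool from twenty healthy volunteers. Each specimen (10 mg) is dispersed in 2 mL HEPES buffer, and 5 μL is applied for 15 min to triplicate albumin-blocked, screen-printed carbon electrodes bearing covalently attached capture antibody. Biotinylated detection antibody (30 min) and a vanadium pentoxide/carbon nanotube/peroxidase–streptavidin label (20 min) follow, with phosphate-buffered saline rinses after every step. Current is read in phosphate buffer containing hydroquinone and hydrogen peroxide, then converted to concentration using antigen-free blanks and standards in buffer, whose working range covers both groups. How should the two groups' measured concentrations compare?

Follow a calprotectin molecule out of the specimen. It is a soluble, unusually protease-resistant protein that survives for days in stool, so a short spell in HEPES should leave it recognisable to the antibodies. Its first hazard is staying trapped in mucus or debris, since plain buffer may not release everything. However, 10 mg in 2 mL is a generous, roughly 200-fold dilution, and a loss shared by both groups cancels in their ratio. To erase the difference, recovery from patients would have to be only a quarter of that from volunteers, which is unlikely in well-dispersed samples.

The molecule then spends 15 minutes on the electrode alongside mucins, bile salts and bacteria, which could foul the carbon or obstruct binding in ways that buffer standards would miss. But the drop holds only about 25 μg of stool, most of that water, and the surface is already coated with albumin. The antibody holds calprotectin tightly while its weakly adsorbed neighbours are largely rinsed away. It spends the next 50 minutes in clean reagents, acquiring detection antibody and label, with much the same chance of dissociating as a molecule in the standards.

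At readout, it could be credited with current generated by something else, since colitic stool can contain haem and myeloperoxidase, both of which react with peroxide. To matter, these would have to persist on a blocked surface through three rounds of rinsing and rival a deliberately amplified catalytic label. Hydroquinone and peroxide arrive only after the stool has been washed off, so that contribution should be small.

You should therefore measure about four times as much calprotectin, on average, in the colitis group. Both groups fall within the working range, so the calibration should recover that ratio even if the raw currents do not differ fourfold. Absolute values may run somewhat low through incomplete extraction, and individuals may overlap, but the group comparison should hold.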